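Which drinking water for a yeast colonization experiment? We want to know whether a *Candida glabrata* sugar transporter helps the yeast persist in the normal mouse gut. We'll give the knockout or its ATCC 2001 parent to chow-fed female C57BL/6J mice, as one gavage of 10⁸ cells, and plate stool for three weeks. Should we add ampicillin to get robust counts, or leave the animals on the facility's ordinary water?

Best answer: Ask how the additive gets you those counts. When a treatment boosts an organism by removing its rivals, it also removes some of the pressure that a fitness test is supposed to apply. A trait needed only in a crowd can then look dispensable.

Your transporter may matter precisely because bacteria are after the same sugar. With ampicillin, the knockout could keep pace with its parent, and you would wrongly conclude that the gene does nothing in a normal gut.

Try ordinary water first. Without antibiotics, your dose can colonize these mice for 21 days at around 10³ CFU/g in the cecum. That is one facility's experience, however. Others see the yeast disappear in under a week, and the difference is unexplained, so pilot the parent strain in several cages, with saline controls caged separately.

Plate undiluted homogenate on chromogenic Candida agar. With 50 mg in 1 mL and 0.1 mL plated, expect only about five colonies at that burden, and use less buffer or more plates as needed. If most mice plateau and stay positive through day 21, and controls are negative, run the comparison. Report the fraction still positive as well as log CFU/g, because a defect may appear as clearance. If the pilot fails, check inoculum viability and your detection limit. Consider ampicillin at 1 mg/mL only if clearance is real, accepting that you would then be studying an altered gut.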